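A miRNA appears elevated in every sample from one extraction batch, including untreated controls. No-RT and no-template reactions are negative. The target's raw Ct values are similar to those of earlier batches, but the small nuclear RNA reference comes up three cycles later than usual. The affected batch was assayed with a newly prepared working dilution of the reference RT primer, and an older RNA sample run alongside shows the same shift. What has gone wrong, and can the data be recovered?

The new reference RT primer dilution is almost certainly at fault, and the data should be recoverable. A reference that comes up three cycles late makes an unchanged target look about eightfold higher. The older RNA shows the same shift, which points to the assay and clears the extraction.

Most likely the primer is too dilute, through a calculation error or an incompletely thawed and mixed stock. Less likely, it has degraded or was made from the wrong tube.

1. Make a fresh dilution from well-mixed stock in nuclease-free low-EDTA TE, using a low-binding tube.
2. Reverse transcribe the older RNA and two affected samples with the fresh and suspect dilutions side by side. The fresh one should restore the usual Ct.
3. If it does, repeat the RT and qPCR for the batch, ideally with target and reference together. Reusing the cDNA won't help, because the fault arose during RT.
4. If both remain late, check the analysis threshold, then replace the primer stock and, if necessary, the reference qPCR assay.

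If no RNA remains, compare treated samples with controls from the same batch, where a uniform shift cancels. You can bridge to earlier batches using the older sample, but report that as approximate, since limiting primer may not affect every sample equally.

In future, test each new dilution against the old one before freezing single-use aliquots.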